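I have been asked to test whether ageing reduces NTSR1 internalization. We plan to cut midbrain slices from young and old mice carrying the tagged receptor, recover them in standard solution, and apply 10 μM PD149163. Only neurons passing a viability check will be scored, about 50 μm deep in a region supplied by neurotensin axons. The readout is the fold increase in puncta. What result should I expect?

Most people would worry that old tissue survives cutting badly, but the viability check keeps dying cells out of the counts.

What bothers me is dividing by an "unstimulated" value in a sample that stores the stimulus. If some escapes, the denominator grows and a strong response looks weak. Immunologists meet this when dendritic cells, probably displaying their own copy of a self protein, activate T cells before being fed any. A real responder then shows almost no fold change.

In my slices, severed axons probably release neurotensin, and perfectly viable neurons can take receptors inside before I look. So I expect understated increases, by an unknown amount. I also can't assume equal release at both ages. If old tissue releases more, I could report a trafficking defect that doesn't exist.

I can't predict the age effect, but I can protect its measurement. Both groups will recover and wait in 1 μM SR48692, a reversible antagonist, and enter drug-free ACSF only at imaging, with matched washout times. Residual blocker doesn't prevent a clear response to our high agonist dose, although it could distort onset rates, so I won't interpret those. I will take a baseline stack, image every 15 minutes for an hour, and report each age's starting counts beside its increases.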